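Single-cell Raman testing is meant to tell quickly whether an antibiotic works, using light scattered by individual bacteria. Near the inhibitory dose of some drugs, susceptible cells shift their spectra in opposite directions, while others stay unchanged. The average looks almost untreated and suggests resistance, so cells are classified individually.

More generally, a summary of parts that respond unequally can be far weaker than the response in any affected part. Consider this worked case.

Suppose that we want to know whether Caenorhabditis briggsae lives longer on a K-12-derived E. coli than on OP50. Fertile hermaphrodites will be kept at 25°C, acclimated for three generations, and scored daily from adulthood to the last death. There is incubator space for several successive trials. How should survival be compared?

A lifetime comparison merges ages much as the average spectrum merges cells. Ages with equal mortality contribute only noise, and ages with a reversed difference erase evidence. In C. elegans at 25°C, diet acts mostly before about day 10 of adulthood, and the logrank test can miss a 15% gain in mean lifespan. In C. briggsae, such a false negative is only a suspicion. The remedy also differs from the bacterial one, because a single death time cannot identify a worm as a responder.

Begin with a pilot. Calculate daily mortality as −ln(1 − deaths/number at risk), and plot it against age on a log scale. If the lines separate early and then meet or cross, prespecify the early-weighted generalized Wilcoxon test for fresh trials. If they are parallel or separate late, prespecify logrank. Report both, without promoting whichever p-value is smaller, and judge how large the effect could be from the confidence interval for the difference in Kaplan-Meier mean lifespan.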